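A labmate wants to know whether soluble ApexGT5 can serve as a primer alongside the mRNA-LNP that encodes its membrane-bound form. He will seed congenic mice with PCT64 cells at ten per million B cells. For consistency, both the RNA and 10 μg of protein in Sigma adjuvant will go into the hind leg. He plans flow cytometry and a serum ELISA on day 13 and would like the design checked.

A quick reading of this experiment would write off a protein that works. Under these conditions, leg injection gives strong priming with the RNA and almost none with the soluble trimer, for reasons still unsettled. Those same 10 μg do prime intraperitoneally, although the two protein routes have not been run head to head. He should keep the leg protein group only as a route control, add an intraperitoneal group, and judge the protein by that group's splenic germinal center donor cells and epitope-specific IgG.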